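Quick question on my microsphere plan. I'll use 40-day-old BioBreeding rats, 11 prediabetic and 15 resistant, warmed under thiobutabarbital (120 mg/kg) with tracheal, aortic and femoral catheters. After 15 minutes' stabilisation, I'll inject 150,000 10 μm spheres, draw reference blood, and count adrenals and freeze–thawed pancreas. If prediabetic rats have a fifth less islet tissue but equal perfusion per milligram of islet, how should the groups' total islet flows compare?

From the rat's side, the preparation involves going under anaesthesia, losing some reflex control of its circulation, being cannulated and then lying warm for 15 minutes. Its islets respond to arterial pressure, autonomic tone and glucose throughout, so the groups could differ if one tolerates this worse. To erase a 20% deficit, though, perfusion per milligram would have to be 25% higher in the prediabetic animals. Thiobutabarbital gives long, steady anaesthesia, both groups get the same handling, and islets regulate their own flow to some degree. At 40 days, the prediabetic rats should also be well short of the hyperglycaemia and dehydration of overt diabetes. A pressure difference of that consequence is unlikely, and you can confirm this from the arterial catheter just before injection.

Each sphere then mixes into the arterial blood and lodges within seconds, so it records flow at that moment. Later death, freezing and thawing do not change what was delivered. Might the spheres obstruct the flow they are measuring? If roughly 1% of cardiac output reaches the pancreas and a tenth of that reaches islets, about 150 spheres lodge among thousands of islets, so most islets receive none and obstruction is negligible. That rough count implies Poisson noise of about 8–10% per rat, or 3–4% on the comparison between your groups. Biological variation will add to this, but counting noise alone will not hide a 20% difference. Agreement between the two adrenals will check mixing.

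Total islet flow should therefore be about a fifth lower in the prediabetic rats, a ratio of roughly 0.8. Calculate it as islet spheres multiplied by the reference withdrawal rate and divided by reference spheres. Flow per milligram of islet should match between groups, so the lower total reflects less islet tissue with normal perfusion.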